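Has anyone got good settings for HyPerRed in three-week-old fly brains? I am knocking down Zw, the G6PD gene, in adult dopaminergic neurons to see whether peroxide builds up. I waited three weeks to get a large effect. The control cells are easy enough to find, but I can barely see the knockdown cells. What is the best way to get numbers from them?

Most people would turn up the laser and divide by a reference channel. Neither restores a dead sensor, and ratios near background are meaningless. Weeks of disturbed redox metabolism can extinguish even a peroxide sensor, beyond normal age-related fading, so waiting may have cost you the readout. The evidence is sparse and gives no reliable cutoff age.

Find your own usable window by sampling from roughly day five onward, with sensorless brains for background. An insensitive fluorophore helps confirm that the neurons are still there. For every genotype and age, permeabilize some brains and look for brightening with 600 µM peroxide, then dimming with 10 mM pyruvate. Those are larval doses, so expect to tune them, and check pH too.

Only compare ages where all groups show a visible, responsive signal. Give counts of dark brains by genotype and call them unmeasurable instead of entering zeros.

At three weeks, stain fixed siblings for 4-hydroxynonenal and normalize to N-cadherin in a set region around the targeted neurons. You can then assess oxidative damage without relying on HyPerRed.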